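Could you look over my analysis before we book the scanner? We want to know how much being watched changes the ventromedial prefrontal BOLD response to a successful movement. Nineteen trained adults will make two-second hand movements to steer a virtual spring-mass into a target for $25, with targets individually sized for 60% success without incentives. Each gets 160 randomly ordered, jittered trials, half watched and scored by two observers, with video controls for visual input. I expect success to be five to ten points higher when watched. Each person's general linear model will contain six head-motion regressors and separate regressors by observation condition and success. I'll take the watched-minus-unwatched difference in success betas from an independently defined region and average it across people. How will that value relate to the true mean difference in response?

The detail that stands out is that being watched changes how often people succeed, so your two success betas will rest on different numbers of trials. With 80 trials per condition and success near 60% when unwatched, you would have roughly 48 unwatched successes and 52 to 56 watched ones per person.

That would matter if successes and failures were pooled, because the watched average would contain more rewarded trials and could look larger even if the response to each success were unchanged. Your model separates them. Each success beta estimates the response amplitude per successful trial, and adding trials makes that estimate more precise without making it larger. Here the standard errors would differ by only about 4 to 8%, and the imbalance pushes the contrast in neither direction.

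The rest of the design supports that reading. Random ordering keeps drift and fatigue from lining up with observation, and jitter helps separate overlapping haemodynamic responses. Both conditions involve the same brief movement and payoff, the video controls match visual input, and the motion regressors absorb much of the movement-related variance. Because the region is defined independently, you are not selecting voxels whose noise happens to favour your contrast.

Ventromedial prefrontal signal can be noisy, and individual differences will scatter, so report the group mean with its confidence interval. With nineteen people, the 95% interval will extend about 0.48 between-person standard deviations of the contrast on either side.

Your average should be an essentially unbiased estimate of the true mean watched-minus-unwatched difference in the response to success, landing above or below it through ordinary sampling error. You can book the scanner with the analysis as planned.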